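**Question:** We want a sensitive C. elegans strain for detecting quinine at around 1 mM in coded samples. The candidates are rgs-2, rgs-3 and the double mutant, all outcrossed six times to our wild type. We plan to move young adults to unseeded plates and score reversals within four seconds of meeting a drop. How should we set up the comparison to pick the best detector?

**Best answer:** Background mutations are the usual worry, but six outcrosses largely deal with that. I'd look instead at the fact that your candidates, impaired to different degrees, will be judged while adjusting to new conditions.

Whenever a response takes time to develop, a deadline that suits the quick candidates makes the slow ones look incapable. Some viruses of bacteria, for instance, burst a culture only after its uninfected control has stopped growing, so screens ending there list them as inactive.

Your clock starts when the worms leave food, and the latecomer is the double mutant, probably because hunger takes longer to damp the excess signaling left by losing two inhibitors. You could discard a good detector as your worst.

These mutants switch from looking defective to looking hypersensitive at different times. The singles are hypersensitive to 1 mM by 30 minutes. The double needs about 45, and about 60 to avoid 10 mM normally, so even an identical wait can give the wrong direction.

Test all three strains and wild type at 10, 30, 45 and 60 minutes off food, using separate animals, with buffer, 1 mM and 10 mM. Subtract the wild-type response at each time, since it declines too. Choose your strain and its wait together from those curves, then confirm with fresh animals.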